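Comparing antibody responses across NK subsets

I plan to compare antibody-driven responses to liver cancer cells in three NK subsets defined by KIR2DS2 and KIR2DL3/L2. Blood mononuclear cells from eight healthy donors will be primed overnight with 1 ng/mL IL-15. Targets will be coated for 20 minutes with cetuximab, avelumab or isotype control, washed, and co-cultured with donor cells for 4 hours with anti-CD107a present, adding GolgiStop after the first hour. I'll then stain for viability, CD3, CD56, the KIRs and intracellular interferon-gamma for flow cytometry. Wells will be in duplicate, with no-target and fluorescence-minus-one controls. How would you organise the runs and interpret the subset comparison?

A false subset difference that survived these controls would most plausibly arise when cells are assigned to gates. Fluorescence-minus-one controls reveal spillover, but cannot reveal antibody specificity, and many KIR2DL3/L2 antibodies also bind KIR2DS2. This would matter with an unsuitable pair, but a discriminating combination, such as CH-L with REA147, resolves a KIR2DS2-high population. Genotyping confirms informative donors, and a KIR2DS2-negative donor checks the gate.

Subset composition could also mislead. CD56-bright cells are mostly KIR-negative and low in CD16, so they dilute antibody responses in a KIR-negative gate. They usually form roughly a tenth of blood NK cells, enough to shift a small difference, and gating on CD56-dim cells largely removes the effect.

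The design should therefore give a valid comparison. Run all conditions for each donor together, using the same target preparation and effector-to-target ratio, and acquire at least several hundred events in the rarest subset. Within live CD3-negative, CD56-dim cells, subtract each subset's isotype response from its CD107a and interferon-gamma responses, average the duplicates, and compare subsets within donors, separately for each antibody. A consistently larger increment identifies a more responsive subset, although it does not show that the KIR itself causes the difference.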